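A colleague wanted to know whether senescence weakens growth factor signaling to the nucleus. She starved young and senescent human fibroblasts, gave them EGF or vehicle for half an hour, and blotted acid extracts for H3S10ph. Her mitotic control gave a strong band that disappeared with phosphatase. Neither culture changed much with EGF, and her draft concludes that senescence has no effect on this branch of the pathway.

The conclusion is premature, because her assay may be blind to the response she wants to compare. When starved fibroblasts receive EGF, the measurable gain in serine-10 phosphate is next to dimethylated lysine 9. That neighbor prevents many H3S10ph antibodies from binding. Her controls show that the antibody detects phosphorylation, but they would pass even with this defect.

She should obtain an H3K9me2S10ph antibody and test both reagents against 0.5 and 1 µg spots of unmodified, K9me2, S10ph and doubly modified peptides. The new antibody must recognize only the last. She can then run parallel blots for the dual mark, conventional H3S10ph and total H3, each within its linear range.

For each mark, she should divide by total H3 and then by the corresponding vehicle mean, and compare those fold changes between ages. Cell cycle profiles are also needed, since residual mitoses in young cultures would inflate the dual signal.

Not every laboratory sees this pattern, and senescent cells may differ. She should establish which form responds in each culture before rewriting.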